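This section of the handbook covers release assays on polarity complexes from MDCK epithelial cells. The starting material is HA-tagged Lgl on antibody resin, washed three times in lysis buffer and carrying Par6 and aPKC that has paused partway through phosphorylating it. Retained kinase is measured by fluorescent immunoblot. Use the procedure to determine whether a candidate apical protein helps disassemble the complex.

1. Preload the resin with 10 µM ADP in buffer containing 10 mM MgCl₂. Washing can strip the kinase's ADP, letting ATP bypass the presumed regulated exchange and making real regulators seem unnecessary.
2. Extend loading until ATP-only release reaches its minimum. Keep an unloaded portion to confirm the effect.
3. Omit further nucleotide-free washes, which could empty the pocket again.
4. Add buffer, 100 µM ATP, candidate, or ATP plus candidate. Match ADP concentrations, because ADP competes with ATP.
5. Compare retention over 15 minutes at 16 °C, since an endpoint can hide rate differences.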